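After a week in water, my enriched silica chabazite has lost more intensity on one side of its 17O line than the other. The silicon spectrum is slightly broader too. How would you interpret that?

The water, assuming it was unlabelled, has very likely washed out some 17O. Even hydrophobic silica chabazite admits enough water for Si-O-Si bonds to break and re-form at room temperature, and a week of stirring might cost up to half the label. The slightly broader silicon line would fit a little accompanying hydrolysis, leaving silanols and a wider spread of bond angles.

The lopsidedness is less certain. Chabazite has four distinct oxygen sites with overlapping signals, so uneven exchange could explain it. The other good candidate is simply water in the pores, which can change shifts, quadrupolar couplings and relaxation. Each site has a broad quadrupolar lineshape, so I wouldn't assign one side of the line to a particular oxygen yet.

To separate these, dry a portion under vacuum at room temperature, then overnight at about 120 °C, since heating it wet encourages more exchange. Compare it with unsoaked material dried identically, using the same field, spinning rate and short pulse, with a fully relaxed recycle delay. Normalise by dry mass and scan count, because scaling to peak height hides the real loss.

Whatever recovers on drying was hydration. If the 17O area stays low, you have lost label, and a persistent change in shape suggests site preference or new defects. MQMAS before and after should show which sites changed, though its intensities aren't directly quantitative. If they remain unresolved, fit spectra at two fields together.

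For damage, look for a silanol shoulder near -102 ppm beside the main silicon peak near -111 ppm. Cross polarisation finds it sensitively, but use direct excitation to quantify it. Little growth there and unchanged powder XRD would mean an essentially intact framework, which can still have lost much of its label. A growing shoulder with weaker reflections means degradation, possibly including preferential dissolution of highly labelled crystal rims.

Keep the remaining stock dry. Next time, sample after a few hours and at one, three and seven days, using plastic vials, as glass can raise the pH and speed hydrolysis. Shake rather than stir to limit exchange and damage. Keep the soaking water too, since excess 17O in it confirms that label left the solid.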